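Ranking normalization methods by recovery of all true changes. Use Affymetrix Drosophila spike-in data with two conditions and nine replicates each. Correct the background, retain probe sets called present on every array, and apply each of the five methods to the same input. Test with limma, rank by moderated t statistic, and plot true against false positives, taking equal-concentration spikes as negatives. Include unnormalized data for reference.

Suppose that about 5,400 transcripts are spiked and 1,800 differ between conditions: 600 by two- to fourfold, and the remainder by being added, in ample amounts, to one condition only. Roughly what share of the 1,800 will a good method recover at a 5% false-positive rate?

A present call requires signal above nonspecific background. A transcript added to only one condition will usually be called absent on the other condition's nine arrays, so requiring presence on all eighteen discards nearly all 1,200 such transcripts before normalization. These are the largest true changes, and no method can recover them afterwards.

With nine replicates, a good method should find most of the remaining 600, giving at best about one third of the 1,800. The filter imposes that ceiling on every method, and the ranking will reflect only the moderate changes. To assess recovery of all changes, retain probe sets called present in either condition.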